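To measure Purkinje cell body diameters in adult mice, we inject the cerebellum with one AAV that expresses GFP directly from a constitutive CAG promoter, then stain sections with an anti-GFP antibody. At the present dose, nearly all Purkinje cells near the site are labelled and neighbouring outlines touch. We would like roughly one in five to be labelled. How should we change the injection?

The natural first move is to dilute the virus, and here that is correct.

Suppose that functional genomes reach comparable cells independently, with a mean of m per cell. The chance of receiving none is exp(−m), so the labelled fraction is f = 1 − exp(−m), provided staining detects a single copy. A target of 0.2 requires m of about 0.22. Dilution reduces m approximately in proportion.

This reasoning would break down with a TRE-Flpe driver and a Flp-dependent tTA amplifier. There, infected cells stay dark until leaky recombinase starts feedback, so one must keep the amplifier concentrated and titrate the driver for each cell type. This experiment uses one constitutive vector, however, and has no feedback to initiate or ratio to adjust.

Because nearly complete labelling gives a poor estimate of m, try tenfold, thirtyfold and hundredfold dilutions at the usual volume. Count labelled cells at a consistent distance from the site, calculate m = −ln(1 − f) from an unsaturated dilution, and dilute that preparation by m ÷ 0.22 if necessary. Then stain and measure as usual.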